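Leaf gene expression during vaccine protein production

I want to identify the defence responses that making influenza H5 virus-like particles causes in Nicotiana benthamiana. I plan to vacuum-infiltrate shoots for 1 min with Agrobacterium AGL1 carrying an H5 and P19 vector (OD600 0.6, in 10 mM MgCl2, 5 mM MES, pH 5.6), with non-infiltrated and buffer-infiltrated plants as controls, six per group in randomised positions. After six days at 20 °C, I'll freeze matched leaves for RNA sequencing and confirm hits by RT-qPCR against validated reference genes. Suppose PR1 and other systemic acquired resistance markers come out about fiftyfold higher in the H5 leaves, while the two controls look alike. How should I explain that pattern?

Neither control receives Agrobacterium. Your H5 leaves differ from both in containing live bacteria, transferred T-DNA and P19, as well as H5.

That would matter little if the bacteria were unnoticed by the plant or had little effect on these genes. However, an OD600 of 0.6 is roughly several hundred million cells per millilitre, driven throughout the leaf, and they persist over the six days. N. benthamiana recognises Agrobacterium, and agroinfiltration alone can strongly induce PR1 and related defence genes. P19 may add to this by disturbing small RNA regulation. These effects push in the direction you see and could account for much or all of a fiftyfold rise.

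The agreement between your controls shows only that vacuum and buffer leave little lasting response. RT-qPCR can confirm that the transcripts rose, but it cannot identify the cause.

You should therefore describe the pattern as a defence response to the whole Agrobacterium-based expression treatment, with the contribution of H5 unknown. To isolate it, add six plants infiltrated with AGL1 carrying the same vector with P19 but no H5, at the same density, and grow and harvest them alongside the others. Make H5 plus P19 versus P19 alone your main comparison. Genes that differ there can be attributed to H5 production, while those raised equally in both groups reflect the delivery system.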